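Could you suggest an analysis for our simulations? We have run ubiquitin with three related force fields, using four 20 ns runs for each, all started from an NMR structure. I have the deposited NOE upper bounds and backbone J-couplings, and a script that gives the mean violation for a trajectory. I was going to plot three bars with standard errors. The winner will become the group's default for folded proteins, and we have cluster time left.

Spend that time on more proteins. Your error bars would describe only ubiquitin's run-to-run scatter, while variation between proteins can exceed the force-field effect. The scoring also needs changing, because NOEs are ensemble averages and separate scores overstate violations when runs visit different conformations.

1. Choose dozens of diverse, ligand-free monomers. Run each at least three times per force field, with identical conditions and analysis windows. Record which force field refined each reference structure, since it may be favored.

2. Pool the replicates before scoring. For each restraint, calculate each run's distance as r = [time average of d^−p]^(−1/p), where d is the instantaneous distance. Combine equal-length runs as R = [mean(r^−p)]^(−1/p). Use p = 3 for windows up to roughly the tumbling time and p = 6 for much longer ones. Yours span a few tumbling times, so try both.

3. Calculate max(0, R − upper bound), applying pseudoatom corrections only once. Average over all restraints, including satisfied ones. Keep per-run scores for spotting instability.

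4. Examine the largest violations. A cluster on one residue may be a misassignment that tilts the comparison. Apply any justified correction to all three force fields and report both versions.

5. Measure deviations from experiment in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. Keep structural metrics per run.

6. Fit a mixed-effects model per metric, with force field fixed, and protein and nested replicate random. Drop the replicate level for pooled scores, and power-transform metrics with non-Gaussian residuals. Compare maximum-likelihood fits with and without force field by a likelihood-ratio test, then compare pairs, controlling the false discovery rate.

7. Repeat without each protein and each replicate, since one unfolding molecule can create a winner.

Report effect sizes and conflicts between metrics. In short runs, related force fields may differ by only hundredths of an ångström in mean violation, and none may be best overall.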